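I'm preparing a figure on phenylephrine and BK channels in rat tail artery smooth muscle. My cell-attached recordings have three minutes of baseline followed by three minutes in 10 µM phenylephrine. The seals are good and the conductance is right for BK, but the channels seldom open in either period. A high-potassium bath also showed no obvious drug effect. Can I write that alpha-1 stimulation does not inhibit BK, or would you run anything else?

Writing "no inhibition" now could turn two opposing effects into a false negative. Phenylephrine mobilizes calcium, which pushes BK channels open even if another signal is closing them. High potassium does not remove that conflict, and your quiet baseline leaves little room for a decrease.

The decisive change is to raise calcium with ionomycin first and keep it there. Resist using BAPTA or emptying the stores in calcium-free solution. You would lose openings and, in principle, could switch off calcium-dependent inhibitory signaling.

Return to a bath containing, in mM, 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. The bath calcium sustains the plateau. Your pipette needs 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES, and both solutions should be pH 7.4.

Working at room temperature, seal, set the pipette to 0 mV, and collect a baseline. Wash in 1 µM ionomycin, let activity stabilize, and then switch to ionomycin plus phenylephrine. Budget three to five minutes for each condition, but continue until consecutive stretches give similar values.

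For each condition, multiply every open-channel count j by the time t_j spent there, sum, and divide by total time to get NPo. Your figure should show 1 − NPo(ionomycin plus phenylephrine)/NPo(ionomycin).

Interleave phenylephrine-only recordings with ionomycin-plus-vehicle recordings, which reveal rundown. Image calcium to make sure phenylephrine cannot lift it further, and track single-channel amplitude for changes in membrane potential. In additional cells, apply prazosin before phenylephrine. Protection would support a receptor effect and argue against rundown. Judge those cells against their own prazosin-plus-ionomycin plateau, since blockers can shift activity.

This strategy rests on limited work with angiotensin II, so phenylephrine may behave differently. If activity falls, claim inhibition at elevated calcium. Under ordinary conditions, the pathway may only restrain BK activation.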